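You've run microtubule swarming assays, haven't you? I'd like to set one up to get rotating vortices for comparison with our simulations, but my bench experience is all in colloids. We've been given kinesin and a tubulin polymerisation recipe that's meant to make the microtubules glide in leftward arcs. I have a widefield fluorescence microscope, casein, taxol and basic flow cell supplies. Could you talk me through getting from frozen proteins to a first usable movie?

I haven't run one myself, but I'd get single microtubules gliding first, then crowd them.

Thaw proteins quickly and keep them on ice. Follow your polymerisation recipe exactly, then add 10 µM taxol. Keep microtubules at room temperature, since cold depolymerises them.

Using BRB80 buffer, load 0.5 mg/ml casein, roughly 200 nM kinesin, then microtubules (0.2 µM tubulin, 5% labelled), for five minutes each. Flush with 2 mM Mg-ATP, taxol, casein and glucose oxidase/catalase/glucose antifade, then seal. Image every five seconds in dim light.

Once you see leftward arcs, try 2, 5 and 10 µM tubulin with ATP regeneration, recording for an hour. If filaments cross without aligning, add 0.1 to 0.3% methylcellulose. If few attach, increase kinesin. Check whether your optics mirror the image before comparing handedness with simulations.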